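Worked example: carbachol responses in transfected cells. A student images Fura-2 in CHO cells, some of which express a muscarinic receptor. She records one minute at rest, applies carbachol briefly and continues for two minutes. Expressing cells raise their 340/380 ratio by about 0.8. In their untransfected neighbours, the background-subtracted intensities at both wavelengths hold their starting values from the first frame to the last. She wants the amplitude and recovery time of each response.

A constant baseline serves well here. It fails when the two Fura-2 signals fade at different rates, which makes the resting ratio drift and biases both peak and recovery. Such recordings need an exponential fitted to the pre-stimulus ratio, extrapolated and divided out. In this field, however, the neighbouring cells received the same dye and light, and neither of their signals changed. There is no appreciable fading to correct, and an extrapolated curve would only add uncertainty.

The student therefore calculates each cell's ratio from aligned, background-subtracted images. She averages its resting values, omitting those more than two standard deviations from the mean, and subtracts the result from the trace. The peak gives the amplitude A at time tp. Fitting the decline with A·exp[−(t − tp)/τ] gives the recovery time τ, the rate constant 1/τ and the initial recovery rate A/τ.

Because a single exponential is approximate, she examines the residuals and adds a constant if the response settles on a plateau. Long decay times from dim cells still deserve caution.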